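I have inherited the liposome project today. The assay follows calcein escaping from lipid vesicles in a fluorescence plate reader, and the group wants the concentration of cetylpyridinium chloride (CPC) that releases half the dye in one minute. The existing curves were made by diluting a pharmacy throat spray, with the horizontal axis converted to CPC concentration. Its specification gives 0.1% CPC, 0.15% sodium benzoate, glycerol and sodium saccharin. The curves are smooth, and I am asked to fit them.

I can fit these, but the midpoint will belong to the spray. My first thought was that nothing else in the bottle should burst vesicles at these dilutions. That leaves open whether something stops CPC from bursting them. Benzoate can weaken CPC, so the fit may well make CPC look less potent than it is, however smooth the curve.

First I need the molar amounts. Using mM = 10,000 × percent (w/v) / molecular weight, I get about 2.9 mM CPC at 340 g/mol and 10 mM sodium benzoate at 144 g/mol. Benzoate is in excess throughout the series. Saccharin also supplies an aromatic anion, so it joins my suspects.

Second, and most important, I need a curve from pure CPC. Beside it I will run the spray, CPC plus benzoate, CPC plus saccharin, and a CPC-free vehicle, keeping the spray's proportions. Lipid concentration, buffer, pH and temperature must match.

Third, I will read every well exactly one minute after mixing. Each mixture needs a check against free calcein, since altered fluorescence would distort my usable range.

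Fourth, I will calculate fractional release as (sample − intact control) / (fully lysed control − intact control). If an additive moves the midpoint to higher CPC concentrations beyond the variation between runs, I have antagonism. Wells that all show complete release cannot settle this, so I will extend the dilutions as needed.

Finally, I will see whether the recombined ingredients reproduce the spray's curve. If they do not, I will look for another interaction and check its actual CPC content.

The benzoate evidence is narrow and comes from virus inactivation, and the proposed trapping of CPC in micelles is less certain still. The effect could differ in dilute vesicle suspensions. I will therefore take the requested number directly from the pure CPC curve.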